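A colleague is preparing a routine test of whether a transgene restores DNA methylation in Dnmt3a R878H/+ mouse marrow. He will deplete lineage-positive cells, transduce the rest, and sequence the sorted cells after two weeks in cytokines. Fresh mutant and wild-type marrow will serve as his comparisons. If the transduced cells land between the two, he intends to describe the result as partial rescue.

This design cannot support that conclusion, because an intermediate value is also what an inactive construct would give. R878H/+ marrow grown for two weeks with nothing but empty vector carries more methylation at its hypomethylated regions than freshly harvested mutant marrow. His comparison adds that background to whatever the transgene does and assigns the total to the transgene.

The fresh samples are still useful. He should use them to define the affected regions and to show the size of the original defect. The rescue test itself needs three cultures from each preparation, carrying empty vector, his candidate, or wild-type DNMT3A1 as a positive control. All three should be transduced together, fed alike, sorted on the same day and bisulfite-sequenced over the same regions. A strong rescue will remain evident above the control, although the available window is smaller than the fresh samples suggest.

My recommendation is to add both control arms before starting, plan replication around the gap between empty vector and wild type, and claim rescue only for the amount by which the candidate exceeds empty vector.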